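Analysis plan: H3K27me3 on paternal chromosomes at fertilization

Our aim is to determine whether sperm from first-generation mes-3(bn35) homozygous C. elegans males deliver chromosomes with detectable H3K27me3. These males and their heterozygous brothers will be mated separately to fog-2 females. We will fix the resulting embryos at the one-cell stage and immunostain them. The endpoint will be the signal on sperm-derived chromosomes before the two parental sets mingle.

The fog-2 females are suitable for this endpoint. Maternal background needs attention when the outcome is offspring fertility, because the high sterility among daughters of mes-3 homozygous males is established with mes-3/+; fem-2(ts) mothers and reportedly depends on that combination. Here we measure the marking that sperm bring into the egg, which is laid down in the father before mating. The mother need only supply eggs and no sperm of her own.

1. We will raise both groups of males together at 15 °C from a balanced stock, distinguishing homozygotes by their lack of the GFP balancer.

2. Females will be isolated as L4 larvae and then mated overnight to one kind of male, so that paternity is certain.

3. Embryos will be dissected onto coated slides, freeze-cracked, and fixed in cold methanol followed by acetone. Both groups will be stained in the same session for H3K27me3, total histone and DNA.

4. Using the DNA channel alone, we will select one-cell embryos with separate parental chromosome sets. Before pronuclear migration, the oocyte-derived set usually lies near the polar bodies. Embryos with ambiguous assignments will be excluded.

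5. Images will be collected at fixed, nonsaturating settings and coded to conceal paternal genotype. An embryo will qualify only if its oocyte-derived chromosomes show H3K27me3 and both sets show histone staining, which guards against poor antibody access.

6. For each embryo, we will subtract background and divide the integrated paternal H3K27me3 signal by the maternal signal.

7. Ratios will be averaged within each independent mating, and those averages will be compared between paternal genotypes, with a confidence interval for the difference.

If paternal signal is at background with homozygous fathers and clearly present with heterozygous fathers, we will conclude that the mutant sperm chromosomes arrive without detectable H3K27me3. All matings will use the existing fog-2 stock.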